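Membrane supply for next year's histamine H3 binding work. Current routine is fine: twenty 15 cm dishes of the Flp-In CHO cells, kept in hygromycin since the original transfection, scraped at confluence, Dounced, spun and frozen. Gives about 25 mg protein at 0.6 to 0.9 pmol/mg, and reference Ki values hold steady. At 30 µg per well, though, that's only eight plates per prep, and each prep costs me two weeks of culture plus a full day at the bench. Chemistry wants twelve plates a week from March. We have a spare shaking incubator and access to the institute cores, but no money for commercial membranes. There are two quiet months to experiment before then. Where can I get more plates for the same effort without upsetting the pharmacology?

I'd first cut protein per well, then move the cells into suspension. Your 30 µg contains 18 to 27 fmol of receptor, so 10 to 15 µg may suffice, giving 16 to 24 plates per prep. Titrate existing membranes, looking for several hundred specific counts or more, Z′ above 0.5 and depletion below 10%.

Meanwhile, adapt the line to serum-free CHO medium over four to six weeks, stepping down serum in vented flasks at about 120 rpm, 37 °C and 5 to 8% CO2. Check that your shaker supplies CO2, and reduce hygromycin during adaptation. One litre at 3 to 4 million cells/ml should equal several current preps without scraping. Bank the adapted cells, and borrow a Polytron or nitrogen cavitation vessel to replace Douncing.

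Also try 2 to 5 mM sodium butyrate for the final 18 to 24 hours, which often boosts expression. Hygromycin selects only for resistance, so with some receptors even a Flp-In pool includes cells that add protein but little binding. Yours may be uniform, but have the flow core check with a fluorescent H3 ligand against parental cells, and sort the brightest tenth if there's a dim population.

Before switching, compare Kd, Bmax and reference Ki values, including agonists, which are most sensitive to altered G protein coupling. Then freeze one pooled lot in single-plate aliquots. If adaptation stalls, multilayer flasks with less protein per well should cover March.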